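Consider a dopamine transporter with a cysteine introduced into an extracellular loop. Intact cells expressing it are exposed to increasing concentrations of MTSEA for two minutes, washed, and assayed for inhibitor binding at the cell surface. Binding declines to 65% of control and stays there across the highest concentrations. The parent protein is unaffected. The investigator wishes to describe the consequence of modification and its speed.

The cysteine faces the bath, so MTSEA reaches it without crossing a membrane. Cytoplasm-facing cysteines are different, because poor entry can leave some unmodified, and detergent must be titrated before partial inhibition is interpreted. Here that step is unnecessary. The plateau and the unaffected parent support the ordinary reading that modification reduces binding by about a third under the assay conditions. Calculate the rate constant as k = ln(2)/(t × IC50), where t is 120 seconds and IC50 is the molar concentration producing half the maximal loss.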